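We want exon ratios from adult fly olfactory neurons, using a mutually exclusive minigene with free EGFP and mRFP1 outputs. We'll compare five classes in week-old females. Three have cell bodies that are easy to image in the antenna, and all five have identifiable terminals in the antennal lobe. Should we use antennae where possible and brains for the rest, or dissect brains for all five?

Your first option ties the sampled region to the class. One cell can give different readings in different regions, and the easiest sampling route can then create apparent cell types.

In larval motor neurons, the dominant exon's reporter is more strongly favoured at terminals than at somata. Nobody knows why, and the evidence covers one gene, so olfactory neurons need their own check. If they match, your two brain-only classes would look falsely extreme.

Dissect brains for all five, so that terminals are compared with terminals. Use both colour assignments at fixed settings, and calculate B:A as sqrt(R1 × R2), with R1 being red/green when exon B is red and R2 green/red when it is green. Before relating these values to somata, calibrate the three accessible classes in the antenna too, and see whether any shift stays with the exon or the colour after the swap.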